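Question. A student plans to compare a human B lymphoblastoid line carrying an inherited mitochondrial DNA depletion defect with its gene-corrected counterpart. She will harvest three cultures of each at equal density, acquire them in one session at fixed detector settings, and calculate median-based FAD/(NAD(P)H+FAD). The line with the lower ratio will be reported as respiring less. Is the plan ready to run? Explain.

Model answer. Differences between donors would normally be a concern, but the corrected line shares the mutant's genetic background. The weakness is that a permanent condition is being judged by a relationship established for short-term changes within one population. Over many generations, cells can adjust their fuel use and cofactor content, so two populations may no longer lie on the same scale.

The student assumes that the depleted line will hold a backlog of NADH. If it instead maintains less NAD(P)H, its ratio could be the higher one, and she would report that correcting the gene harms respiration.

A chronic defect can move the ratio opposite to acute inhibition. Activated mouse B cells with impaired mitochondrial DNA replication can remain near resting NAD(P)H and have an elevated ratio although they respire less. Other laboratories' findings are mixed and no mechanism is established, so for human lines this is a possibility to test.

The plan is ready only once it includes that test. She should report both intensities and equilibrate each line for 45–60 minutes in glucose-free and glucose-containing media. Resting controls would reveal a missing activation gain in primary cells, but these continuously growing lines have no true resting counterpart, which makes an inhibitor challenge more important. She should take a baseline, add oligomycin titrated around 10 µM, and reread until NAD(P)H is steady. A flat response suggests poor respiration even when the starting ratio is high. The final ranking should rest on oxygen consumption.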